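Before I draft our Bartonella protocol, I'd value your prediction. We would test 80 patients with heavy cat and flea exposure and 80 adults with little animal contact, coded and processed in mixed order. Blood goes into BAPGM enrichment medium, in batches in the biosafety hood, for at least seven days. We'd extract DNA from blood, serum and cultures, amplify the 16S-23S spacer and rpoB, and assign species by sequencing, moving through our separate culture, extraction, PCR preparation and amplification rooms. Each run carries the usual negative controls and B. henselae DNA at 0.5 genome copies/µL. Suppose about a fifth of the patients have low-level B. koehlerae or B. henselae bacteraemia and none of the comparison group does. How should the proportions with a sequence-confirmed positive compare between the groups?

Detecting half a genome copy per microlitre means that very little stray material could give a band, so I first considered carryover between cultures, from the positive control or from old amplicons. Sequencing would not expose a B. henselae contaminant simply by naming it. However, your rooms are separated, the positive control is dilute DNA that cannot grow, and mixed processing spreads accidents across both groups. To obscure a difference of up to 16 people, contamination would have to be frequent while consistently sparing your negative controls. An occasional false positive is possible, but that pattern is unlikely.

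The medium itself deserves a thought. If your BAPGM is supplemented with sheep blood, it could carry ruminant Bartonella, such as B. melophagi, which genus-level primers would amplify and a water blank would miss. Your spacer and rpoB sequences would distinguish that from B. henselae and B. koehlerae, so it should not distort a species-level comparison. Make sure the negative controls include uninoculated complete medium from each lot, incubated alongside the samples.

Missed infections are more likely to affect the numbers. At low bacterial densities, an aliquot may contain no organism, and enrichment does not always succeed. The positive control shows that the PCR works, but cannot show that a patient's bacteria reached the tube. Testing blood, serum and culture gives you several chances, and you would have to miss most infections to lose the contrast.

I expect a clearly higher proportion of sequence-confirmed positives in the exposed patients: up to about 16 of 80, against none or almost none of the comparison group. If overall sensitivity were roughly 60 to 80%, you would find about 10 to 13 positive patients, or 12 to 16%. I would draft the protocol as planned, report positives by species, and treat the detected proportion as a probable underestimate of bacteraemia.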